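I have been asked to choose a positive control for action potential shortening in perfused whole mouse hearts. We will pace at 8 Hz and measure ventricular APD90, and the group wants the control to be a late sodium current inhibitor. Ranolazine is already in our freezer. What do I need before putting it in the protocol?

I can't assume shortening. In isolated adult mouse ventricular cells at 1 Hz, 30 µM ranolazine lengthens APD90 despite blocking late current and despite negligible IKr, while 10 µM eleclazine shortens it even in wild types. Neither outcome is established for rapidly paced hearts.

I'll therefore compare changes from baseline against time-matched vehicle, including wild-type hearts. Crediting late current will require agreement from an unrelated selective blocker. If ranolazine shortens APD90, I'll keep it. If nothing changes, I'll verify block and try another inhibitor. If APD90 lengthens, I'll try eleclazine.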